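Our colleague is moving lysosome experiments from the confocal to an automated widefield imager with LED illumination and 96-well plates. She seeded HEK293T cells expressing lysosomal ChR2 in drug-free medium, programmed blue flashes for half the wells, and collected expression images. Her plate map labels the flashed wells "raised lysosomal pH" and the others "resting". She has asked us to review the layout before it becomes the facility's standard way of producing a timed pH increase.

Replace ChR2 with lysosome-targeted NpHR3.0 and stimulate with 594 nm light. Changing the instrument does not change what happens at the lysosomal membrane. ChR2 conducts protons, but in HEK293T cells with working V-ATPase its net effect is acidification, so the flashed wells would be labelled backwards. It raises pH only once the pump is blocked. Cation efflux may make pumping easier, though that explanation is unproven.

Set up the plate as follows.

1. Coexpress mCherry-tagged lysosomal NpHR3.0, a chloride pump, with lysosomal pHluorin. Include wells expressing only the tag and reporter.
2. Record a baseline in each well using dim 488 nm excitation.
3. Stimulate at 594 nm and image repeatedly for at least three minutes. Time each well from its own light onset.
4. Subtract background and divide by the prestimulation value to obtain F/F0. Progressive brightening over one to three minutes indicates rising pH.
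5. Find the lowest LED power giving a clear response while identically illuminated control wells stay flat. Confocal power settings will not transfer directly.
6. Add plasma-membrane and nonconducting opsin controls to test dependence on location and ion flow. These cannot separate pH from changes in voltage or other ions.
7. To check the original ChR2 wells, load 10 µg/ml pHrodo Red dextran for six hours, chase for one, and stimulate at 488 nm. Imaging pHluorin would activate the channel. Expect pHrodo to brighten as pH falls, then repeat with bafilomycin A1, where a reversal implicates V-ATPase.

For longer NpHR3.0 runs, start with 80 ms yellow pulses at 5 Hz and about 2 mW/cm², which cells can tolerate for six hours. Whether the pH shift persists that long needs measuring.

These directions rest on modest evidence from one cell line. Facility users should recheck them in other cells or wherever V-ATPase is impaired, and calibrate before reporting pH units.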